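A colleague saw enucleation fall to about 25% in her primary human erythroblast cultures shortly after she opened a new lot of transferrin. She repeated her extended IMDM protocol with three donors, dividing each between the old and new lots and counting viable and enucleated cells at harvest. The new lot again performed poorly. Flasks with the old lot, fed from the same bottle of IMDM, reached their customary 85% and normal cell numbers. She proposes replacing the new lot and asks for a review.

Her proposal is sound. A figure near 25% does bring the basal medium to mind, because IMDM can hold day 8 enucleation around that level even when plasma is added. Human plasma-like medium can roughly double it and increase cell numbers. Had all her flasks been low at day 8, I would have asked her to divide three or more donors between the two bases under otherwise identical conditions.

Here, however, the same cells in the same IMDM reach 85% with the old transferrin. The base plainly supports high enucleation on her longer schedule and cannot account for the drop. The failure follows the one reagent she varied, and it does so within each donor.

She should set the suspect lot aside, notify the supplier and test a replacement against her remaining old stock. The usual acceptance measure will serve: multiply viable cells by the enucleated fraction, then divide by cells seeded. Once a replacement matches the old lot, she can resume her established protocol with its present base.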